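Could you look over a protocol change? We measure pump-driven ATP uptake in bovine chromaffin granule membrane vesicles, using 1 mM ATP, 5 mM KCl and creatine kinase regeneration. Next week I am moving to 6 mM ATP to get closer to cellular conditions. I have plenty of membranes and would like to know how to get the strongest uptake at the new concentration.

Retitrate chloride at 6 mM ATP, because more ATP moves the optimum upward and your present buffer will probably leave transport underactivated. Try 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM, subtract matched bafilomycin blanks, and adopt the peak. My starting guess is 10 to 20 mM.

Balance salts with acetate or gluconate, and keep out sulfate, phosphate and phosphoenolpyruvate, all of which inhibit. Beyond the peak, expect uptake to collapse despite a largely preserved membrane potential, and correct this by reducing chloride. Retune whenever you change ATP again.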